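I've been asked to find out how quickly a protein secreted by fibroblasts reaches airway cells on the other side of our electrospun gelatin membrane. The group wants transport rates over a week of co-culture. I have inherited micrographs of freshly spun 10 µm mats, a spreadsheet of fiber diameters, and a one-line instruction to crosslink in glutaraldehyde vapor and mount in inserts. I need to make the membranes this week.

Those rates will depend on the pores left after crosslinking, and my spreadsheet only describes fresh fibers. The air above aqueous glutaraldehyde is wet enough to fuse gelatin, so I could end up measuring transport through a film. I can't just dilute the fixative, or the membranes won't last the week.

So I'll spin around 175 µm of polyvinylpyrrolidone (PVP) fibers, put the gelatin directly over them, and shut the pair above 25% glutaraldehyde for 90 minutes at room temperature in the hood. The PVP should become a film, seemingly by taking the moisture, and leave the gelatin fibers as spun. It also gives me something to hold while I clamp each piece dry, gelatin side up. Then I'll dissolve it, quench for four hours in 2 M glycine, wash twice in buffered saline, and equilibrate in medium.

I don't know how large the protection is, so I'll process bare gelatin identically. Before collecting any transport data, I'll measure about 100 fibers from each, before and after treatment.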